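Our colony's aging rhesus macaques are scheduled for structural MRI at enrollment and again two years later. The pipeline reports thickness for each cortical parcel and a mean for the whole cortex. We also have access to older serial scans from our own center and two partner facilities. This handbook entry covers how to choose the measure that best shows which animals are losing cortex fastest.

1. Process each animal's scans longitudinally, because treating visits independently adds considerable noise.
2. Keep every measure as a candidate. Averaging shrinks real differences in thinning along with error, so in healthy adult humans the mean performs like a typical region, or slightly better. Macaques may differ.
3. Estimate S, the variance of individual slopes in percent per year, after removing nonlinear age, sex and scanner effects. Use animals with at least four scans over more than four years, since short series mostly reflect noise.
4. Estimate E as half the variance of percentage differences between rescans days to weeks apart. Repeats within one anesthesia session can share errors.
5. Compute reliability as S/(S + E/T), where T sums the squared deviations of scan times from their mean. This weighs real variation against noise for your schedule.
6. Repeat with each facility's data, because rankings can transfer poorly.
7. Reconsider the interval before settling on a measure. Waiting four years raises T from 2 to 8, which cuts the noise term to a quarter.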